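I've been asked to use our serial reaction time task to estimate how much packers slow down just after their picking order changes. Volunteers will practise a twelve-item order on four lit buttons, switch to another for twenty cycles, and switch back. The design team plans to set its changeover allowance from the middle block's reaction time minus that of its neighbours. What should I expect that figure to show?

The team cares about a short stretch, but the figure describes a long one. Lumping a badly affected few with a mildly affected many makes the few look better off than they are. I remember that the Canadian fracture calculator does this: it enters one old fracture and several as the same "yes", and underpredicts risk for people with several.

My badly affected few are the cycles straight after the switch. People's predictions seem to start adjusting within two or three repetitions, so most of my twenty will probably be partly adapted. Switching back probably causes its own slowing, which would enter the baseline. I expect too small a figure, and hence too mean an allowance. I can't say by how much, since the evidence concerns gaze rather than button timing.

I'll plot median correct reaction time for every cycle. Before looking, I'll fix the first two transfer cycles as my window, and subtract the last two training cycles for initial cost. Adaptation will be early minus late transfer, less the same difference in training. The team will get those two numbers, plus a separate recovery curve for switching back.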